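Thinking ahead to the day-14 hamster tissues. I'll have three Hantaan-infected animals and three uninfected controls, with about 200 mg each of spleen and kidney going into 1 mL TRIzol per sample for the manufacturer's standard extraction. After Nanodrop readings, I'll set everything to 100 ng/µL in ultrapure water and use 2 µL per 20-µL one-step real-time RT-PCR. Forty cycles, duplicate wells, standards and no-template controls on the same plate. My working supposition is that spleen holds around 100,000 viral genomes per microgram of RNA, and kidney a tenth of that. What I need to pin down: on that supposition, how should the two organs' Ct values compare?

Loading 200 mg per mL is about twice the recommended TRIzol maximum, and spleen is blood-rich, so could carried-over haem or phenol delay its Ct? Most partitions away or washes out. Spleen should also yield roughly hundreds of micrograms of RNA, so reaching 100 ng/µL means diluting perhaps tens of times, followed by tenfold in the reaction. Meaningful inhibition is unlikely after that.

Each well receives 200 ng of RNA, giving about 20,000 genomes for spleen and 2,000 for kidney, both comfortably detectable. At near-perfect efficiency, spleen should cross threshold about 3.3 cycles before kidney, or about 3.6 at 90% efficiency. Uninfected tissues and no-template controls should give no Ct.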